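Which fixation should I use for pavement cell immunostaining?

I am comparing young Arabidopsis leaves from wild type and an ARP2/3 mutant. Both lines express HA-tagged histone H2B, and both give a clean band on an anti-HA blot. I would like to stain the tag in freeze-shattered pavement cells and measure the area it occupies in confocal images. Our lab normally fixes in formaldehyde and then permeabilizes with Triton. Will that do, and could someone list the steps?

Yes, your normal procedure suits this target.

Fixation would need more thought if the tag were on ARP2/3 itself. That complex can wash out of aldehyde-fixed leaf cells during detergent treatment, even though it stays on microsomes in 1% Triton. The reported remedy is to crosslink with the amine-to-thiol reagent MBS before and during fixation.

Your tag is on H2B, however, and ARP2/3 enters only as a genotype. Histones are wrapped in DNA and are well retained by formaldehyde, so you have no reason to add another crosslinker.

1. Prepare PEM buffer from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9.
2. Fix leaf pieces for one hour at room temperature in PEM with 2% fresh formaldehyde and 0.05% Triton. Process both lines and an untagged plant together.
3. Wash twice for 10 minutes in PEM.
4. Blot the pieces, freeze them between slides in liquid nitrogen, and shatter them between cold blocks.
5. Permeabilize for one hour in PBS with 0.1% Triton.
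6. Wash twice for five minutes in PBS with 50 mM glycine, then block for 30 minutes in PBS with 1% BSA.
7. Incubate with anti-HA in blocking buffer overnight at 4°C.
8. Wash three times, apply fluorescent secondary antibody for two hours, and wash three more times.
9. Counterstain with DAPI, mount, and collect stacks at identical settings without saturating the detector.

The HA signal should coincide with DAPI and be absent from the untagged plant. Some nuclei will show only DAPI, because the small dye enters uncracked cells that antibodies cannot reach. If most look that way, improve the shattering. Measure intact, labeled nuclei with the same thresholding rule in both lines, and treat each plant as one replicate.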